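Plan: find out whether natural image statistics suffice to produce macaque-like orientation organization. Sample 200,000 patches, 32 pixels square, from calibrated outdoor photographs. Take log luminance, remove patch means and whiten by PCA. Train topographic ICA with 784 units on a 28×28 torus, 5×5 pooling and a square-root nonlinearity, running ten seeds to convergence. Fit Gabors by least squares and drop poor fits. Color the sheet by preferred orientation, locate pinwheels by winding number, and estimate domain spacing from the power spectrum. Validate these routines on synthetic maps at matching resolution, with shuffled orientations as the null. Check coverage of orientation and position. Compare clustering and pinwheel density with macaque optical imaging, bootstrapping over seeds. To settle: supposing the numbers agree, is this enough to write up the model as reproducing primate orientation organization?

Agreement would be persuasive only if the numbers meant the same thing in both systems and a wrong map could fail to match. Several parts look safe. The torus removes edge effects, pinwheels per squared domain spacing needs no conversion to millimeters, and your synthetic maps should expose counting errors on a coarse grid.

That validation does not make the two measurements equivalent, though. Your map contains individual filters, with holes where fits failed. Optical imaging averages many neurons through light scatter and spatial filtering. Smoothing increases clustering, removes nearby pinwheel pairs and changes estimated spacing, which enters the density squared. These biases need not divide out, so a raw model map could match a blurred cortical map while differing underneath.

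The shuffled null is also too easy to beat. Overlapping 5×5 pools explicitly reward placing filters with correlated energy together, so some clustering is expected. Pinwheels then arise in almost any smooth orientation field, and random fields with a narrow band of wavelengths give roughly three per squared spacing, close to the animal value.

Position is a further problem. In macaque cortex, orientation cycles locally among overlapping receptive fields within a smooth retinotopic map. Your sheet must arrange position, frequency and orientation together, and could change orientation while jumping across the patch. Coverage shows that all positions are represented, but not that they are arranged in order.

I am fairly confident that agreement alone risks overstating the result, so I would make two additions. First, pass the model maps through imaging-like blur and filtering, alongside shuffled and spectrum-matched random maps, to see which statistics still discriminate. Second, measure receptive field progression and scatter per orientation cycle, relative to field size, against macaque values. Until those hold up, write that natural images combined with imposed local pooling produce orientation clustering and pinwheels, without claiming that image statistics suffice to reproduce primate organization.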